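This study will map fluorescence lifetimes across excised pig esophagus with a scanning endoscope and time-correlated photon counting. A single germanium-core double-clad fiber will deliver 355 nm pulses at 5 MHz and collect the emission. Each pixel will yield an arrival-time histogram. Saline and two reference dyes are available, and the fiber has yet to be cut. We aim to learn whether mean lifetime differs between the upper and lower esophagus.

The natural first choice would be to filter the emission and average all arrival times. However, the fiber fluoresces in the tissue's bands, and its photons would pull that average early. With a cladding launch, they originate mainly at the input end, so we will exclude them by timing.

We will couple into the inner cladding and cut the fiber to 2 m. At about 10 ns of round-trip delay per meter, tissue photons should trail the fiber burst by 20 ns.

Comparing saline and tissue histograms will locate the intervening valley. We will retain bins from there through five to seven lifetimes, remove the constant background and calculate τ = ΣtI(t)/ΣI(t) − t₀, where I denotes counts. The first dye's gated centroid minus its known lifetime will supply t₀, and the second dye will test accuracy.

Because support comes from one other instrument, we will require a flat gated blank, negligible counting losses from the burst and lifetimes independent of working distance. We will avoid fluorescent adhesive at the scanner tip, since its emission would arrive with the tissue's.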